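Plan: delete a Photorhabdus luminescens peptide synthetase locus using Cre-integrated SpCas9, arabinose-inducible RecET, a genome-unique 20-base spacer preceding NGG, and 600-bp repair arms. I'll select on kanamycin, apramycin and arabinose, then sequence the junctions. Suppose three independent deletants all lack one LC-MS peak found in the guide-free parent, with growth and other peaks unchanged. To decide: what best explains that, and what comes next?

Several parts of the editing procedure could affect a metabolite profile. Kanamycin and apramycin can perturb translation even in resistant cells, arabinose induction imposes an expression burden, and repeated colony picking can select Photorhabdus phase variants with altered secondary metabolism. These effects would need to erase exactly one product while sparing growth and every other peak. They usually act broadly, so they are unlikely explanations, provided parent and deletants are grown and extracted alike. The integrated Cas9 is shared with the parent.

Cas9 could also cut a partly matching sequence, with RecET promoting a rearrangement. However, a bacterial genome offers few near matches to a unique spacer, and a break without a repair template usually kills the cell. The same unintended metabolic defect would also have to arise in three independent clones, which is very improbable.

The deletion itself could disturb a neighbouring gene by removing a promoter or interrupting an operon. This would recur in every clone, but it matters only if the neighbour makes the compound independently of the synthetase. That is much less likely than a deleted biosynthetic enzyme losing its own product.

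The best explanation is that the locus is required to make the missing compound, most probably its peptide product or a derivative. Once the junctions and loss of the internal sequence are confirmed, the next step is to restore the locus, or express it in another host, and look for the same retention time, accurate mass and fragmentation. MS/MS can then be compared with the predicted adenylation domain substrates, followed by purification and NMR if the compound is new.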